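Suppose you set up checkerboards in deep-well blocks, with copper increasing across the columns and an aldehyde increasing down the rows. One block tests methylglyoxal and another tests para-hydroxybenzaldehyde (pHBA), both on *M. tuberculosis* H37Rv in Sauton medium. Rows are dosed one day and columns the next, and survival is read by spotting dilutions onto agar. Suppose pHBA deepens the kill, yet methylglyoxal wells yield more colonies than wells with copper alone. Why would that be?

This pattern matches hands-on experience with methylglyoxal given ahead of copper. The same compound strongly increases killing when the two are added together, so the block does not rule it out as a sensitizer. A checkerboard varies concentrations, but every well shares one order of addition.

The cause has not been tested. Early exposure might switch on cellular defenses against aldehydes or copper, or methylglyoxal might form products in the medium that bind the metal.

Rebuild the methylglyoxal block, dispensing fresh dilutions together with copper and scoring the rows where the aldehyde alone is nontoxic. Retain the copper gradient, since sensitivity differs between runs. Include time-matched untreated and single-agent wells, and spot after 10 days at 37°C. A parallel pretreated block from the same culture will show whether timing accounts for the difference, though it cannot choose between those explanations.

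Do not apply this correction to both blocks, because pHBA added with copper has looked protective at the bench. Keep its 24-hour lead, and include a 1.2 mM row.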